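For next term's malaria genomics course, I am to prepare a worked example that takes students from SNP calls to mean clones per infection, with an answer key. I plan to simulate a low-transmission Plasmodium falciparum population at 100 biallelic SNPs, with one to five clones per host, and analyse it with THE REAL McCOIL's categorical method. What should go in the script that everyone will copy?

I shouldn't hand out maxCOI 20 as a safe choice. With the default start of 15, it gives some single-clone samples in low-transmission falciparum simulations estimates in the teens despite zero heterozygous calls, which could inflate my answer key's mean. Matching the true maximum improves accuracy, so I'll use five, start within it, and print both settings. I'll explain that five belongs to this simulation and that field data need their own realistic cap. The exercise will finish with students plotting estimates against heterozygous counts and marking high values at zero as likely artifacts.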